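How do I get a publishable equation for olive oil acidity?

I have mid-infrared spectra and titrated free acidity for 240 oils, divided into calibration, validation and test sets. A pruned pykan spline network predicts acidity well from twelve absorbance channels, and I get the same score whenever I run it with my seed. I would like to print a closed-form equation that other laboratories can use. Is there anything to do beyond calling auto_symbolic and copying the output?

Yes. Your repeatable score belongs to the network. Conversion then picks an elementary function for each edge and fits its constants, which seems to magnify tiny numerical differences. The same seed can give an excellent equation on one run and a worthless one on the next, even on a single thread.

1. Immediately before converting, pass all calibration oils through the pruned network. Pykan uses its latest cached activations, which might cover just one mini-batch. After converting, refit the constants jointly for about 200 steps with the sparsity penalty off. These measures can improve accuracy, but failures remain possible.

2. Most importantly, repeat within seeds as well as across them. Run about ten seeds, then rerun at least three about six times each, both within one process and in fresh ones. Include the worst seed and the one you intend to publish, because one seed's stability does not vouch for another's. Confirm that the network repeats, so the remaining spread belongs to conversion. Save each equation at once, as you may never get it back.

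3. For the validation oils, record network accuracy, the accuracy of the equation as printed, its term count and its fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))². Here e and n are the acidities predicted by the equation and the network. Fidelity separates a bad copy from a faithful copy of a bad model.

4. Reject anything with fidelity under about 0.5 and count it as a failure. That threshold has little evidence behind it and catches only disasters. Even high fidelity can accompany a noticeable loss of R², so inspect accuracy and measure your own failure rate.

5. Pick your equation before opening the test set. Publish its coefficients, seed and test score, with the median, range and failure count given separately within and between seeds.

Since you want a formula from individual channels, where conversion tends to do worse, also train with Chebyshev, power or Gaussian radial edges. Select the basis by cross-validation, seed before initialising weights, and scale inputs to [−1, 1] using training ranges, clipping and flagging anything outside. That network is already an equation, although possibly a longer one.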